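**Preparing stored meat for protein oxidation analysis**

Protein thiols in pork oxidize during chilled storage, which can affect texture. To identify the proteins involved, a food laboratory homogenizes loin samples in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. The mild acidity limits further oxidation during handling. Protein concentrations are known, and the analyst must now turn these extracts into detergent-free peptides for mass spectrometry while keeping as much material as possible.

Such extracts can be cleaned directly by SP3, in which ethanol drives protein onto carboxylate magnetic beads. No pH adjustment is needed, and capture of around 90% or more is the sensible starting assumption.

An analyst might predict otherwise, since standard protocols favour neutral or alkaline samples and SDS gives proteins the same charge as the beads. However, binding appears to depend on aggregation of denatured protein as ethanol loosens the detergent's hold, with the strong buffer screening charge. Even albumin, which tolerates considerable ethanol when folded, is captured almost completely.

1. Include 100 mM N-ethylmaleimide at extraction to block free thiols, leaving it out of total-thiol controls. Shear the DNA, which hinders binding, and heat at 55 °C for 30 minutes.
2. Transfer 200 µg of protein in 200 µl, still at pH 6.0, to 40 µl of beads at 50 µg/µl. Mix for five minutes.
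3. Bring the mixture to about 63% ethanol by adding 400 µl of absolute ethanol. Shake for five minutes, stand it on a magnet for two, and reserve the liquid.
4. Rinse the beads twice with 80% ethanol.
5. Digest the bound protein in 50 mM HEPES, pH 7.7, with 2 µg each of trypsin and Lys-C. Collect the peptides, elute again and combine the eluates.

The fraction lost at binding equals the reserved liquid's protein concentration multiplied by its volume and divided by the mass loaded. Standards must contain the same detergents and ethanol. If losses clearly exceed 10–20%, examine assay background, ethanol proportion, bead quantity and shearing first. Final peptide recovery is a separate measurement and may be only about half in a sound preparation.

The supporting evidence is limited to albumin and mammalian cell and muscle lysates, and the mechanism is unproven. More acidic extracts or very dilute ones call for a pilot.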